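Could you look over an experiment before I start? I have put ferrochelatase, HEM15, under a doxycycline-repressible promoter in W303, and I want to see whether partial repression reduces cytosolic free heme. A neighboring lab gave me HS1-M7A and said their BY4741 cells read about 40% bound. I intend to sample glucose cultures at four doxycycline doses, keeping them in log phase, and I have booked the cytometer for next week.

Ask your neighbors for the original HS1 plasmid too, because you will probably need it. Their 40% reflects the defective HAP1 allele in BY4741. W303 has working Hap1 and far less free heme, so your M7A may begin at a few percent. Repression could then work perfectly without shifting the signal. Although HS1 is saturated in their cells, it should be around 70% bound in yours.

Here is how I would proceed.

1. Confirm from the strain's history or by genotyping that your HAP1 is intact. Transform each sensor into the repressible strain and its parent.
2. Prepare two calibration samples for every strain and sensor. Heme-depleted cells define R_empty, and permeabilized cells loaded to saturation with hemin define R_full. Taking R as eGFP divided by mKATE2, compute the bound fraction as (R − R_empty)/(R_full − R_empty).
3. Spend your first cytometer session on replicate cultures without doxycycline. Choose the sensor whose distance from empty is most clearly greater than the spread among replicates. I expect HS1 to win, but that is reasoning from limited baseline data, and M7A does sometimes read much higher in cells with working Hap1.
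4. Do not be alarmed by very low M7A if HS1 is substantially loaded, as that is ordinary for W303. If M7A is unexpectedly high, look for peroxide stress and test catalase activity.
5. Run your four doses with the chosen sensor, comparing each with the same strain untreated. Give the results as occupancy, because molar values require an assumed affinity and oxidation state.
6. Save pellets for total heme, which can change in a different direction from free heme.

If you later follow recovery after removing doxycycline, keep all the strains matched at HAP1. Losing Hap1 slows the arrival of new heme in the cytosol and nucleus, so BY4741 would be a misleading control.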